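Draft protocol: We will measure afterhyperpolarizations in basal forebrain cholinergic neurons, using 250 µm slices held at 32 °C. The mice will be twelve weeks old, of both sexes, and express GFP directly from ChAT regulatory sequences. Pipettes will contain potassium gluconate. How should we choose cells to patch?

Comments: An inherited label invites the question of when it was switched on. Cre reporter crosses preserve even brief developmental expression, so adults can glow for something they no longer make. That requires a permanent DNA rearrangement, however, and directly expressed GFP involves none. Your green cells reflect recent promoter activity.

The choice would matter with Cre lines. In this region ChAT-Cre crosses are usually as specific as adult virus, but Vgat-IRES-Cre crosses can also mark most cholinergic cells. That driver is better served by about 30 nl of Cre-dependent AAV in adults, four weeks before patching. Labs' results differ, so either route needs ChAT staining. Your mice need no injection.

1. Cut slices in cold NMDG solution.
2. Patch healthy green cells.
3. Confirm their identity with routine biocytin fills and ChAT staining.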